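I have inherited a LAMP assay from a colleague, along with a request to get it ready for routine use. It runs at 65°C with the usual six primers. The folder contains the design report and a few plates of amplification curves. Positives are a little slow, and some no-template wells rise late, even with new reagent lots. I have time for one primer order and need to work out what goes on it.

Most people would first nudge the primers by a base or two, keeping F1c and B1c around 20-22 nt and Tm 65°C. That would spend my whole order in one narrow region, when much shorter stems are often faster or cleaner. A stem closes on its own strand, so its two-strand Tm probably undersells it. Shorter inner primers may also tangle less.

So I will leave F2, B2, the outers and the loops alone, and take bases off the 5′ ends of both F1c and B1c. Doing only one side risks leaving background behind.

I want four rungs: 17 nt at about 57°C, 15-16 nt at 52°C, 14 nt at 47°C and 12 nt at 40°C. Those are nearest-neighbor values for each stem by itself, give or take several degrees between calculators, and an AT-rich stem gets extra bases. The bottom rung looks implausible, but some sets need it before their blanks go quiet. At 10 nt I would expect to lose speed. A conventional pair goes in only if I have room.

Before ordering, I will be fussy about dimers in the full FIP and BIP, given their length and concentration.

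Each pair then gets replicate positives and no-template wells for 90 minutes. Its worst blank puts it in one of four classes: minimal signal, weak signal at the endpoint, amplification after 45 minutes, or amplification earlier than that. I will take the fastest pair in the cleanest class, even if one a couple of bases longer beats it on time. I cannot skip rungs, because the trends are not smooth. If nothing is clean, I will move to another site.

The support for these numbers is narrow, my mix may behave differently, and I cannot assume that sensitivity survives. The winner therefore needs about 20 negatives and a dilution series in real matrix. On a gel I will look for a proper ladder, since a smear suggests false product.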